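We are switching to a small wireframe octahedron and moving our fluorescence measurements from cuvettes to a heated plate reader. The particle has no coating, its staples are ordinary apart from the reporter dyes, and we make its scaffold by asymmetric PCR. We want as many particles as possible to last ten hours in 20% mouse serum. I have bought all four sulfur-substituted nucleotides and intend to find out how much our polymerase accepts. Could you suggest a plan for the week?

Build the week around folding and survival, with 20% α-thio-dNTP as your leading candidate. The polymerase's limit will mislead you, since it still makes useful amounts at 50%, where particles fold badly and are easily digested. Even 35% impairs assembly. The best protection lies around 15–20%, where you can hope to keep about half the particles instead of a quarter.

On Monday, prepare mixtures at 0, 10, 15, 20 and 35%. Hold each base at 200 µM in total, with 0, 20, 30, 40 or 70 µM supplied as the α-thio form. Treat all four bases alike. Amplify with a high-fidelity Taq blend, 2 mM MgSO₄, and primers at 1 µM and 20 nM.

On Tuesday, gel-purify the scaffolds. A 1.6 kb strand gives roughly 0.3–0.8 pmol per 50 µL, so pool several reactions. Fold each at 20 nM with 200 nM of every staple in TAE containing 12 mM MgCl₂, making both donor-only and donor–acceptor versions.

On Wednesday, run a gel and image the particles. Drop any level that shows more unfolded scaffold than the 0% control. Move to a lower share instead of adding staples, which are unlikely to help.

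On Thursday, load matched wells using one serum lot, seal the plate, and read donor fluorescence for ten hours at a fixed gain. Add DNase at the end and read until the signal settles.

On Friday, subtract the serum blanks and compute E = 1 − I_DA/I_D from the donor signals with and without acceptor. The surviving fraction is approximately (E − E_digested)/(E_initial − E_digested). Select the well-folded preparation with the highest value.

The series is worth running because the optimum is approximate and rests on a single geometry. Your plate reader also sees only damage near the dyes, so give the images real weight.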